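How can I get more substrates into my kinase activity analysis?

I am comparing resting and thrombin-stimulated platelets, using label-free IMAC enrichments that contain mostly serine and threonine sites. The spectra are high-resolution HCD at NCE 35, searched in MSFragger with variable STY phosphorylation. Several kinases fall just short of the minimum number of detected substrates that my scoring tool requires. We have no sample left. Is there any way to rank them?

At NCE 35, most serine and threonine phosphates detach during fragmentation, so your search probably misses substrates you already measured. Search again in labile mode with STY offsets of 0, 79.96633, 159.93266 and 239.89899, delta mass localization and a −18.01056 fragment remainder.

Remove variable phosphate entirely, even for multisite peptides. Offsets alone should yield around 15% more matches than combining both, which only catches up near NCE 25. Localize with PTMProphet in lability mode, then recount confident substrate sites before ranking kinases, because extra spectra do not guarantee new sites.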